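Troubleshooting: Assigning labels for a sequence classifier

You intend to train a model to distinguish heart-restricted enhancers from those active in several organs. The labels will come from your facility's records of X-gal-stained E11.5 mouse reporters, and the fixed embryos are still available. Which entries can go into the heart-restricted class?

Problem: Copied labels may be wrong, because some heart-annotated enhancers also work in liver. How often is unknown, since support comes from expert judgement and unmeasured images of single embryos.

Check: Re-examine each liver without seeing its label, beginning with sequences accessible in fetal liver. Section a few that still seem blank beside a known positive liver, which must stay blue, and a stained nontransgenic liver, which must have no blue.

Action: Relabel the positives. If sections alone expose reporter activity, require them for heart-restricted labels. If they match your rescoring, use the rescored whole-mount labels.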